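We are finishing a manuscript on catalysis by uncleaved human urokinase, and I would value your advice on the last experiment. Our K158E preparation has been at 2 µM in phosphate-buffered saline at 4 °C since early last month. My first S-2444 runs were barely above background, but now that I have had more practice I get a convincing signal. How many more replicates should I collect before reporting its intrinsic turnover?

More replicates from that tube will not help, because the improving signal may come from the protein changing. Although K158E withstands plasmin, urokinase apparently cleaves it after Glu158 during refrigeration. Activity can grow a fewfold within weeks and pass for intrinsic turnover. I would proceed as follows.

1. Purify again, take a baseline measurement, and immediately store the stock with 10 mM benzamidine in PBS, pH 7.4.
2. On every measurement day, strip the inhibitor from one portion by gel filtration. Do any concentrating beforehand.
3. Without delay, run replicates at 100 nM protein, 50 µM S-2444 and 37 °C, including blanks and two-chain enzyme. Check reducing and nonreducing gels, and dispose of unused eluate.
4. Divide the blank-corrected rate by that expected for fully active enzyme, roughly 450 nM per second here, though your own standard should set the value.

This explanation rests on limited evidence, and lasting protection needs confirming on your batch. If the fraction drifts upward beyond error, remake the protein. Your early runs may have been right, so publish an upper bound if fresh material is indistinguishable from background.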